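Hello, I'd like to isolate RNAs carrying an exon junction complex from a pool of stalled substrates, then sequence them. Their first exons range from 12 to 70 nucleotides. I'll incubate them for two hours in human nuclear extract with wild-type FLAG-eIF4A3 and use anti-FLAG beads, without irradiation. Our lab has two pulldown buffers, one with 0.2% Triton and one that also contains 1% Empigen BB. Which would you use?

Your choice turns on whether the harsher treatment would erase what you want to collect. People often assume so, although a strong or firmly held signal can come through considerable abuse. Histologists add days of antibody staining to paraffin sections in which abundant fluorescent reporters still glow, probably because only some molecules need survive.

Your equivalent detour is the gentle buffer, and it would contaminate the selection. It lets eIF4A3 recover stalled RNAs with no deposition site, so your shortest exons would appear to carry complexes.

Take the Empigen. Deposited eIF4A3 is locked around RNA by MAGOH–Y14 and withstands it without crosslinking, so well that even Y14, attached indirectly, pulls the RNA down. Loosely recruited eIF4A3 comes off. Keep Empigen at 1% during binding and every wash, then release RNA with proteinase K. Yields may vary between substrates, so first confirm that a full-exon stalled control is recovered and a 15-nucleotide version is lost.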